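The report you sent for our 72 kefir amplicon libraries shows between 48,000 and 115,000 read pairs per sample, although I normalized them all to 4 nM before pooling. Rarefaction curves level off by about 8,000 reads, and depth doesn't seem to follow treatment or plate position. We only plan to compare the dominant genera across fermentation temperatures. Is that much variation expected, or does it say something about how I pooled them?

That much variation is expected, and your pooling was fine. A 2.4-fold range from lowest to highest across 72 amplicon libraries is a good result. Small errors in quantification and pipetting add up, and libraries differ a little in how efficiently they cluster, so normalizing to 4 nM never gives identical counts.

Your shallowest sample has about six times the reads at which the curves level off, and depth doesn't track treatment or position, so there is no reason to repool or resequence.

For the temperature comparison, I'd go ahead as follows:

- Check that each sample remains comfortably above 8,000 reads after filtering, merging and chimera removal.
- Plot the dominant genera as relative abundances, and give unrarefied counts to a method such as ANCOM-BC2 or ALDEx2 for testing, since these handle unequal depth.
- Treat independent fermentations as your replicates, accounting for grain or starter batch if it varied.

You can pool the same way next time.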